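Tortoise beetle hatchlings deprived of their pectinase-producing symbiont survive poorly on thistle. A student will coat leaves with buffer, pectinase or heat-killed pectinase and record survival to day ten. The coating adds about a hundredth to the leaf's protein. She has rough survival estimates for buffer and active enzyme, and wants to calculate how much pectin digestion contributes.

Let survival on buffer be b. Cell walls lock away leaf protein, so even a slight edible coating can add a nutritional gain, f. Catalysis adds c.

Heat-killed enzyme then gives b + f, and active enzyme gives b + f + c. Subtracting buffer from active leaves f + c, whereas subtracting heat-killed isolates c. To estimate f independently, add a group fed the same mass of unrelated protein.

Since f is poorly established, pilot it or provisionally set f = c. Each gap is then half the total, roughly quadrupling the required group size.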